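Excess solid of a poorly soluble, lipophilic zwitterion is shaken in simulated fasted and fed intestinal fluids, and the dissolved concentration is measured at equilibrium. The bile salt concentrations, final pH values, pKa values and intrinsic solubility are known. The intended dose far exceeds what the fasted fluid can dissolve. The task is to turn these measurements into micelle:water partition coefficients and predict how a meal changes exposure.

Dissolved drug resides in water or micelles. For each form, the micellar-to-aqueous ratio is approximately K·B/W, where K is its partition coefficient, B is bile salt concentration and W is 55.6 M. Summing over neutral and ionized forms, with aqueous solubilities S0 and Si, gives:

S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W)

Composition appears nowhere, so fitted coefficients belong to the micelles measured. Standard fluids lack the intestine's fatty acids, and oleic acid can halve fasted S. Omitting it then inflates the coefficients and fasted exposure, shrinking the predicted food effect. Pooling compositions fails too, because identical B and pH force identical predictions.

It follows that standard and supplemented pairs need separate fits. Add oleic acid and cholesterol at 0.53 and 0.027 mg/mL to FaSSIF, and at 6.5 and 0.72 mg/mL to FeSSIF. Fit each pair at fasted pH 6.5 and fed pH 5. Also measure fed pH 6.5 and 7, since the lipid effect can reverse and one Ki covers both charges.

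Evidence for generality is slight, so simulate with both sets and test the provisionally preferred supplemented set against fasted clinical exposure.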